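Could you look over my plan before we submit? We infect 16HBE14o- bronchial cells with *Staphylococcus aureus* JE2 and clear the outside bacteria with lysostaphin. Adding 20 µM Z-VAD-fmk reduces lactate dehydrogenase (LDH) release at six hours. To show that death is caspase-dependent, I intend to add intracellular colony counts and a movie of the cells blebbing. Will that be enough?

Neither addition would settle it, because Z-VAD-fmk also inhibits the bacterium's staphopain A. That protease promotes apoptosis-like death, blebbing included, and is dispensable for invasion and early growth. It can account for most lysis at your time point, so partial inhibition could matter. The evidence comes from purified enzyme, however, and caspases may still contribute.

Put your effort into testing drug against vehicle with JE2, a staphopain A mutant and the complemented mutant. Correct each reading with its uninfected counterpart, then express protection as 1 − (drug LDH / vehicle LDH). Extend sampling to about ten hours, or until the mutant causes clear lysis. Protection against the mutant reveals another target. An absence of protection fits either direct inhibition or downstream caspases, so also use caspase-knockout cells, and make your movie show whether caspase activation comes before rupture.

Alongside this, run a fluorogenic assay of purified staphopain A at doses around 20 µM, with vehicle, no-enzyme and E-64 controls.

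If you submit sooner, report the reduction, name both targets and leave caspase dependence open.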